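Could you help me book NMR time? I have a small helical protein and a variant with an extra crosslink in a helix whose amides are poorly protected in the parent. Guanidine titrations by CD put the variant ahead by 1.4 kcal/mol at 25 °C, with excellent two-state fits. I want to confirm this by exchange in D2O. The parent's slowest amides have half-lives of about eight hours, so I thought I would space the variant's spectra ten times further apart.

A CD titration adds up the signal from every helix, and a loose helix and the core can melt over overlapping ranges to give one smooth curve. Your crosslink could shift that curve substantially while leaving core opening almost untouched. Treat tenfold slowing as a likely ceiling, and plan for nearly equal core rates. A stretched schedule could miss most of the decay.

1. Give both proteins the same schedule, with frequent two-dimensional spectra from 2 to 24 hours. Aim for rates precise to about 5%.
2. Add points at three and ten days in case the gain is large.
3. Take one-dimensional spectra immediately after dissolving, because fast amides near the crosslink may change most.
4. Under EX2 conditions, where reclosing outpaces chemical exchange, calculate PF = k_intrinsic/k_observed and ΔΔG = RT ln(PF_variant/PF_parent). Use only the most protected core amides for global stability.

This expectation rests on little evidence, so match conditions between methods and check for self-association before attributing any gap to the helix.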